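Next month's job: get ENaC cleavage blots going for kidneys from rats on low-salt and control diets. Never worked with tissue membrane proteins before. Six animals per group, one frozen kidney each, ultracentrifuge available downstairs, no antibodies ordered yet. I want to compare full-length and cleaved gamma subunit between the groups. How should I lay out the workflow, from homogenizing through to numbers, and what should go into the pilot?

I'd blot total membranes, deglycosylated to resolve the cleavage products. Order the antibody first, choosing one against the gamma C-terminus with published rat kidney blots (StressMarq's is widely used). Expect full-length gamma at 80 to 85 kDa and cleaved forms around 65 to 70 kDa, all smaller after deglycosylation.

1. Take 200 to 300 mg from each frozen kidney, sampling consistently because ENaC varies by region. Process both diets together.

2. Homogenize in ten volumes of ice-cold 250 mM sucrose, 10 mM triethanolamine and 1 mM EDTA, pH 7.6. Include fresh protease inhibitors, since cleavage in the tube could mimic your result.

3. Spin at 1,000 g for 10 minutes, then spin the supernatant at 100,000 g for an hour, both at 4°C. Resuspend the pellet in about 500 µL of buffer, assay by BCA and freeze aliquots at -80°C.

4. Treat a portion with PNGase F, then heat in reducing sample buffer at 70°C for 10 minutes. Avoid boiling, even before the digest, as membrane proteins can aggregate.

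5. Run 30 to 50 µg per lane on an 8% gel, alternating groups, with all twelve animals together. Transfer to PVDF and image a total protein stain.

6. Probe overnight at 4°C, starting at 1:1,000, and image digitally without saturation.

7. Report each form normalized to total protein, plus cleaved/(cleaved + full-length). Compare groups by Welch's t-test, using one value per animal.

Pilot on spare tissue from both diets, testing 10 to 80 µg loads for linearity, two antibody dilutions, and samples with and without PNGase F. Low salt should increase the cleaved form, which helps identify it among nonspecific bands. Keep every fraction until you know where the signal goes.

If the signal is weak, try dissected cortex or another antibody. If it is already clean in the low-speed supernatant, you can skip the ultracentrifuge.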